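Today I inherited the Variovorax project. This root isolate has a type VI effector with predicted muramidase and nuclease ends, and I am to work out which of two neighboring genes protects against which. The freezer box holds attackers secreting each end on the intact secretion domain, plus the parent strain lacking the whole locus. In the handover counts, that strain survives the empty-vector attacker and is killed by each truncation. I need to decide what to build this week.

Most people would start by putting each candidate back into the deletion strain, and I think that is right here. It fails when kin tolerate a delivered domain despite lacking immunity, because there is then no killing to rescue. I would need a susceptible foreign prey and an attacker without its other effectors in that case. But my handover counts show that both ends kill kin.

I will build kin carrying empty vector, either gene or both, compete them against each truncation and compare log survivors. Each end pairs with whichever gene alone protects.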